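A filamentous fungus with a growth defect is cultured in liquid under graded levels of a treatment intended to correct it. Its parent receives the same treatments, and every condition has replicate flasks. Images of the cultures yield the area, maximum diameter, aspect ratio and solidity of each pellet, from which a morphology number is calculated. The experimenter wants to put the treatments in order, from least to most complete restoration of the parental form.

Order the treatments by three separate gaps from the matched parent: diameter, aspect ratio and pelleted percentage (100 × pellet area / total fungal area). Estimate intervals from flasks, and report ties and conflicts.

The reason lies in how outlines form. Evenly stunted hyphae end at similar distances, so the pellet nearly fills its convex hull and solidity S is high. Partial correction can release some patches before others, lowering S even as aspect ratio AR falls towards normal.

For an approximately elliptical outline of length D, area A is about πD²S/(4AR). The definition MN = 2√A × S / (√π × D × AR) then gives:

Δln MN ≈ 1.5 × (Δln S − Δln AR)

Equal proportional declines sum to no change, so morphology number can remain level throughout real improvement.

It follows that falling solidity needs a look under the microscope before it is called deterioration. Check for healthy extensions, injury and segmentation faults, and use solidity only if it mirrors recovery. Support for this mechanism is thin, so also test your order against length and length per branch of young hyphae on agar.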